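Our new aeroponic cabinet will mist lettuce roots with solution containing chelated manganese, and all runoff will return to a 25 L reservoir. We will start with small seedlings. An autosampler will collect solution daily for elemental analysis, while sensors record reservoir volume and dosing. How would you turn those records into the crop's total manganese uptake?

Those records set an upper limit, however often you sample. Lettuce in closed, aerated deep water leaves about half its manganese supply untraceable to plants or solution. Whether your cabinet does likewise is an open question, but any such gap would be counted as uptake. Other setups range from no gap to over half, so borrow no correction.

At harvest, dry several entire plants and analyze roots, young leaves, mature leaves and stems separately. Multiply each part's dry mass by its manganese concentration, add the products, and scale to the cabinet. Use that as uptake.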